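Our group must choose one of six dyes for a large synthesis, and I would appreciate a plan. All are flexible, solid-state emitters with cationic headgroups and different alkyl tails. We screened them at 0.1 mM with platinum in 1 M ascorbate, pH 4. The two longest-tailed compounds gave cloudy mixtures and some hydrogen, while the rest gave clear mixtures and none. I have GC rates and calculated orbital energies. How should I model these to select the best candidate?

Hold off on modelling, because your rates probably record which dyes happened to aggregate. These molecules need restricted motion to become reactive. Molar ascorbate can dissolve them despite its ionic strength, so your best candidate could be among the zeros. Repeat the screen with all six deliberately assembled.

1. For each dye, titrate sodium iodide into the real donor solution and measure fluorescence quantum yield. Charge-diffuse iodide becomes part of the aggregate, whereas chloride, bromide and nitrate do much less. Record where emission reaches a plateau, and verify particles by microscopy. Expect to need tens of millimolar here. A threshold measured in dilute buffer could be far too low.

2. If possible, choose one iodide concentration that lies on all six plateaus. Start with 0.1 mM dye in 1 M ascorbic acid at pH 4, add 3 nm platinum particles to about 8 µM platinum, and finish with 25 µL of 1 M sodium iodide per millilitre of final mixture. Platinum can evolve hydrogen under these conditions.

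3. Add the salt quickly, keeping temperature and waiting time constant. Do not heat and slowly cool the less soluble members. Annealed crystals can be about tenfold less active, probably partly through lost surface area, which is enough to reorder your ranking.

4. Purge with nitrogen, stir under white light at 100 mW/cm², and measure hydrogen over time in independent preparations.

5. Pair each dye with a vial receiving water in place of salt. The four clear mixtures should become active only upon assembly. Filter reacted suspensions and retest filtrate and solid, resuspending the latter in iodide-containing medium, to see whether activity follows the particles.

6. Rank by hydrogen rate, since brightness alone does not predict it, and only then examine orbital energies.

The concentrations and annealing effect rest on few replicates in one dye family. Confirm your winner with a fresh batch before scaling up.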